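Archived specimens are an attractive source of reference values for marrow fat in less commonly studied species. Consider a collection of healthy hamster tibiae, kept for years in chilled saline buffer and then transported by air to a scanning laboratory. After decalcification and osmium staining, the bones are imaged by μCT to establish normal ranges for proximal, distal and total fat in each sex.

Osmium reveals only the fat that remains in a bone. Stored, flown mouse tibiae can rupture proximally, depressing proximal and total readings despite normal distal staining. Including such bones would drag reference ranges downward. The cause is uncertain, and hamsters need checking directly.

Before segmentation, search every specimen's cross-sections for a split cortex with absent or escaping marrow. Within each sex, compare ruptured and intact specimens by region. Derive proximal and total ranges from intact bones only, and admit undamaged distal regions from the others if their values are comparable.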